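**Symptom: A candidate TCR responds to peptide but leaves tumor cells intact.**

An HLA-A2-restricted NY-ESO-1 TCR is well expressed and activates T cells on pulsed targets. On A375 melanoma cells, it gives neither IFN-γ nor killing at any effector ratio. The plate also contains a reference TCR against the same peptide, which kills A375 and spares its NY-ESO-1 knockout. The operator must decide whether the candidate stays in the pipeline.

Most people would first check the controls and then discard the candidate, and here that is correct.

**Reasoning:** A negative on a single line is unsafe when nothing shows that the line presents the epitope in question. Antigen may be scarce, or that cell type may display the peptide poorly, and controls against other epitopes would reveal neither problem. Those circumstances call for a high-antigen target and an unrelated background. On this plate, the reference receptor sees the same peptide and kills in an antigen-dependent way. A375 is therefore an informative target, and the candidate has failed a fair test.

**Action:** Check in the run record that effectors were counted as TCR-positive cells and that the same batch responded to peptide. Log the candidate as failing to recognize naturally processed antigen on A375, and remove it. Its peptide response does not conflict with this, because pulsing can load far more peptide than a cell supplies by processing. Continue screening the remaining candidates on A375 and the knockout, without building additional lines.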